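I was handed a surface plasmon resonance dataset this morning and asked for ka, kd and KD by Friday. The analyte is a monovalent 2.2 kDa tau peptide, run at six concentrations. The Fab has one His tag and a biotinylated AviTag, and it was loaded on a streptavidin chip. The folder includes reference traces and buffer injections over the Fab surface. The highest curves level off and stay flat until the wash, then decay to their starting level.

With a peptide this light, I need to consider whether the Fab stays put. Losing even 1% of it would wipe out over a fifth of my maximum signal. That becomes a concern when a Fab hangs from an anti-His surface by a single tag, where antigen binding can seemingly prompt extra release. Buffer injections lack antigen, so they can't account for it. I would then expect downturns and negative tails that worsen with concentration, and I would trim association and fit dissociation on its own with a floating offset.

This Fab does have a His tag, but what holds it down is biotin on streptavidin. That attachment is effectively permanent over a run, and the flat plateaus and clean returns agree. Trimming would only throw away good data, and an offset would add a parameter I don't need.

I'll subtract the reference and the blanks, fit all six curves globally to a 1:1 model, and look over the residuals. Then I'll report ka, kd and KD = kd/ka, stating that they describe a Fab captured through biotin.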